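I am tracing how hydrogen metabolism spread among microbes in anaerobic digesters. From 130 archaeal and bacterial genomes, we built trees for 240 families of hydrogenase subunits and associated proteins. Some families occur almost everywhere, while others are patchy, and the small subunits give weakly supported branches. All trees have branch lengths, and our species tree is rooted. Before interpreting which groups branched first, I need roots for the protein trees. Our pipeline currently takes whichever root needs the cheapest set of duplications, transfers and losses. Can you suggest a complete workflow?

Root every family by minimal ancestor deviation (MAD) first, and let reconciliation replace that root only where transfer is scarce. This choice matters most because heavy transfer draws the cheapest root toward the tips, until it is little better than a guess. Wrong branches in your small-subunit trees add further error. MAD is largely insensitive to both problems.

1. Calculate the MAD roots. Under a candidate root, each pair of leaves i and j has a common ancestor a. Its deviation is 2d(a,i)/d(i,j) − 1, where d is the distance along the tree. Choose the root with the lowest root mean square deviation over all pairs.

2. Reconcile each rooted tree against the species tree, and divide inferred transfers by leaves.

3. Sort the families. Those above about 0.05 transfers per leaf keep their MAD roots. You can stretch the boundary to 0.1 for trees that are nearly free of error, which excludes your small subunits. Both boundaries are loose, since costs and tree error affect the counts.

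4. Reroot the families below the boundary by parsimony, with loss 1, duplication 2 and transfer 5. Resist discounting transfers because they are common in digesters. A cost of 5 gives better roots than 2 or 3 even under frequent exchange. Values beyond 5 are untested.

5. Check the nearly universal families. Divide the number of leaves on the smaller side of each root by the number on the larger side. Overall, these ratios should resemble the species tree's, provided few transfers cross its deepest split. Exchange between archaea and bacteria could break that condition here, and agreement is only indirect support anyway.

6. Retain MAD roots that cost slightly more than the optimal reconciliation, but mark families with markedly unequal rates as uncertain. How well MAD copes when transfer itself changes substitution rates is not established.

These costs are recommended for placing roots. Do not assume they also improve event totals or the inferred lineage of origin, and see whether such conclusions survive other settings.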